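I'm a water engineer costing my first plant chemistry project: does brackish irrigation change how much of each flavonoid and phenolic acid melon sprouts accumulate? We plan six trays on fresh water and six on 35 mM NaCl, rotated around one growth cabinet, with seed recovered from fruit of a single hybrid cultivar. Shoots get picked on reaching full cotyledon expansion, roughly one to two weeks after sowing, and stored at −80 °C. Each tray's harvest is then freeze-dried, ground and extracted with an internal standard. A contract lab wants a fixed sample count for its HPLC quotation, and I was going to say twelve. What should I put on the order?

The tray receives the treatment, so six per water type gives twelve independent units. Rotation deals with cabinet position, freeze-drying removes differences in water content, and the internal standard tracks extraction losses. Seed saved from a hybrid segregates genetically, but with many randomly allocated seeds per tray, that should add scatter without favouring either treatment.

The harvest window is harder to dismiss. Picking at full cotyledon expansion matches the visible stage, yet some shoots will be twice as old as others. A late shoot may have drawn longer on its reserves, received more light or come from a weaker seed, and any of these could alter its phenolics. Salt can also slow emergence, so the saline trays may contain a larger share of late shoots.

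One pooled extract per tray would therefore mix a change in chemistry with a change in the proportions of early and late plants. It would correctly describe the whole crop, but an apparent salt effect on a compound could just reflect timing, and opposite responses in the two groups could cancel. It is uncertain how large this would be at a mild 35 mM, but a twofold age range makes it a credible risk, and grinding the shoots together is irreversible.

Keeping the harvests apart preserves both answers. Each tray can supply an early and a late sample, divided at one cutoff day common to both treatments, with enough seed sown for each portion to meet the lab's minimum mass. Recording each portion's dry weight allows the whole-tray concentration to be recovered as a weighted average. Replication remains six per treatment, with the two harvests analysed as paired measurements within a tray.

The order should say twenty-four samples.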